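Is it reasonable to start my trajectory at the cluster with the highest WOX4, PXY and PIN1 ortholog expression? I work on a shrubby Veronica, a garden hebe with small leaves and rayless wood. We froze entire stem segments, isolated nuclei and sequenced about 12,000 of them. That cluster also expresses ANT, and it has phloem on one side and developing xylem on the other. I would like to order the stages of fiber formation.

**Best answer:** Nuclei from entire stems come from bark, cambium and wood alike, so initials can enter your dataset. Trouble arises when peeling discards most initials and leaves ray cells as the strongest source of those three transcripts. Direction then has to wait for microdissected ray, vessel and fiber references.

Your hebe has no rays, and you kept its cambium, so go ahead and start at that cluster. Reports on these markers are not uniform across labs, so verify that broader meristem expression fades as secondary-wall expression builds toward your fibers.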